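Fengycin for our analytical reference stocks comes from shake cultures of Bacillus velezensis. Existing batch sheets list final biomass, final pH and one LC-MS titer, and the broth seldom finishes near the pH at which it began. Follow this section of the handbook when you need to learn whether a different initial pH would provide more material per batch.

1. Keep the buffer identical across the series, using MOPS at 100 mM. Choosing by pKa would put MES in the acidic flasks, and 100 mM MES can depress lipopeptide output severalfold in the related B. subtilis. That risk outweighs slightly steadier pH, and mixtures carry it too.

2. Set each complete medium to its target at incubation temperature, then sterile-filter it. Include pH 6.5 as a candidate and a buffer-free culture to help reveal inhibition.

3. Treat targets near 6.0 cautiously. MOPS has only about a quarter of the capacity there that it has at 7.0, so use automatic titration if the value must hold.

4. Qualify MES separately if you need it, because its effect on fengycin in this species is uncertain. Run it beside MOPS at 6.5, and investigate any gap under pH control, with and without MES.

5. Measure fengycin, biomass and pH morning and evening for at least three days, until titers stop rising. Lipopeptides can appear late or decline.

6. Compare whole curves, since each condition may have its own best harvest time.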